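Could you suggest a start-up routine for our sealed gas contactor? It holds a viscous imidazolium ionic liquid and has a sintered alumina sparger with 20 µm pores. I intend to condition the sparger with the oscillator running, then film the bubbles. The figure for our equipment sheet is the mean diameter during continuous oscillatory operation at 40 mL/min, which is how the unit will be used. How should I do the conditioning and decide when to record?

Go ahead and condition with the oscillator. That practice causes trouble when someone afterwards measures steady flow and calls it an untreated baseline. In a contactor like yours, earlier oscillation can leave steady bubbles smaller, so the benefit of oscillating is understated. Your sheet reports only continuous oscillatory performance, and there is no steady baseline to distort.

1. Fill the clean unit to its working level, check the seals, and bring it to operating temperature, since viscosity depends strongly on temperature.
2. Start the oscillator at the frequency and amplitude you will use in service.
3. Adjust the supply until the average flow at the outlet is 40 mL/min.
4. Film short clips at regular intervals, with a calibrated scale, until successive mean diameters show no trend.
5. Record the measurement clips without stopping the oscillator, and repeat the run to estimate its variability.

Put the settled mean and its spread on the sheet as continuous oscillatory performance, together with the settings and the conditioning time.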